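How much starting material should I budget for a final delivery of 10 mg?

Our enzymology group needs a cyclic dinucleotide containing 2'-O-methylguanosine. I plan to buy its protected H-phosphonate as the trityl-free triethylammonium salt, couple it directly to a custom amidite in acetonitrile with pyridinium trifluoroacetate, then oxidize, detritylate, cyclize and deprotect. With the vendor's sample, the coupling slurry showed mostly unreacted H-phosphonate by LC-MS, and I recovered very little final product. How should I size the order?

Most people would divide the target by their pilot yield and order extra activator too. That could build an avoidable loss into your budget. A slurry with unreacted H-phosphonate points to poor solubility, which more pyridinium trifluoroacetate or ethylthiotetrazole will not address.

Repeat the pilot with an acid and pyridine treatment, despite the absent trityl, after checking acid tolerance. For each mmol of salt, stir with 12 mL of dichloromethane, 10 mmol of water and 12 mL of 6% dichloroacetic acid in dichloromethane for 10 minutes. Add 18 mmol of pyridine, concentrate, and co-evaporate three times with anhydrous acetonitrile. Without purifying, confirm that it dissolves in dry acetonitrile at 0.4 M. Add 1.3 equivalents of amidite, diluting to 0.1 M, and allow 10 minutes with no added activator. Oxidize and finish as before.

Then divide the moles of product required by this pilot's fractional overall yield, add a margin, and order 1.3 times that amount of amidite. The size of the benefit is not established, so budget from your own measurement.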